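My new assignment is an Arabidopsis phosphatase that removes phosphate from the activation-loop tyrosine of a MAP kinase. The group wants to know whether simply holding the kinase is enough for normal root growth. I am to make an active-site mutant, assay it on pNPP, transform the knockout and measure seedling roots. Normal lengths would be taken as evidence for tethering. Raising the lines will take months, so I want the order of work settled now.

The tethering argument holds only if my mutant cannot dephosphorylate this kinase, and pNPP does not ask that question. The bacterial phosphatase Php1 has a mutant, H64A, that looks dead on artificial substrates and still dephosphorylates its partner in vitro. Mine belongs to another family and may behave differently, but testing the natural substrate is the sensible default, whichever residue I change.

I will make several mutants now and prepare phosphorylated MAP kinase. My first task is to find a buffer and incubation time in which the wild-type plant enzyme clears the tyrosine phosphate. Otherwise an unchanged band would tell me nothing.

Then I will give each mutant the same treatment, using plenty of enzyme and including wild type and an enzyme-free sample. I will blot for phosphotyrosine, normalize to total kinase, and scale the results so that the enzyme-free sample equals one.

Any mutant that pulls the value down is out, because it might restore root growth through remaining activity. One that stays near one goes into the knockout plants, with the wild-type construct transformed in parallel.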